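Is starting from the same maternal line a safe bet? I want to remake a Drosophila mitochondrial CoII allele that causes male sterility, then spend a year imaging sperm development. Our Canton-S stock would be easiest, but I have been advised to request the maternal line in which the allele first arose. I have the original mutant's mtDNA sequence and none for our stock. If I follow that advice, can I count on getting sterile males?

It is the best starting bet, though I would still want a fertility test before booking a year of microscopy.

With an unchecked donor, you can get exactly the right mutation and no phenotype. That happens with CoI T300I, which kills flies at 29 °C when CoIII residue 109 is leucine and leaves them healthy when it is proline, as in most stocks. Without the mutation, both kinds of donor look normal. Your CoII allele may or may not have such a partner, and Canton-S could turn out fine. A matching donor removes mitochondrial differences as a reason for failure, but sterility might also depend on nuclear genes or rearing conditions.

Sequence the whole mtDNA coding region of your stock and compare it with the original, ignoring the target site. If they match, use yours. Otherwise request the original line, verify it, and carry its mtDNA through females, since males will not transmit it. Confirm that the recovered mutants have a single mtDNA type. Then test fertility under the published conditions, ideally beside the original mutant, and begin imaging once your males prove sterile.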